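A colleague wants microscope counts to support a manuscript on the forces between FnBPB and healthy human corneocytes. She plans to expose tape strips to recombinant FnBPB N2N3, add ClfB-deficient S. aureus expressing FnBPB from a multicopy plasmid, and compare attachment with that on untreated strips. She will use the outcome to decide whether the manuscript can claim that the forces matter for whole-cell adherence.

Competing with an adhesin's own domain is standard practice, but here it can miss a real interaction. With a strain of this type, 6 µM FnBPB N2N3 does not detectably lower adherence to healthy corneocytes, although a partial block remains possible. The bacteria are also said to form clumps. She could end up withdrawing a correct claim.

The most useful change is to add ClfB N2N3. At the same concentration it does reduce adherence, probably by occupying ligands that FnBPB needs, since both proteins bind loricrin. Her strain suits this approach because it has no ClfB of its own to be blocked. She should confirm that it lacks other redundant adhesins too.

I recommend dividing each donor's strip into four. One piece stays untreated, and the others receive FnBPB N2N3, ClfB N2N3 or the nonbinding control ClfA N2N3. Each protein goes on as 100 µL at 6 µM for 40 minutes at room temperature. After a 1 mL PBS wash and five minutes of drying, each piece gets 100 µL of exponential-phase bacteria, at OD600 1.0 in PBS, for an hour at 37 °C. A matching strip should receive an adhesin-negative strain.

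After rinsing, someone unaware of the treatments should count all attached bacteria and note aggregation alongside. Every treatment is then compared with that donor's untreated piece.

If FnBPB N2N3 lowers counts without clumps and ClfA leaves them alone, she can use that result. Any other outcome with it is inconclusive and does not contradict the force data. The wording also needs care, because ClfB binds several ligands and its effect cannot single out loricrin.

I would approve the plan with these additions. If attachment exceeds that of the adhesin-negative strain, falls with ClfB and holds with ClfA, she should present the counts as support for her force measurements.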